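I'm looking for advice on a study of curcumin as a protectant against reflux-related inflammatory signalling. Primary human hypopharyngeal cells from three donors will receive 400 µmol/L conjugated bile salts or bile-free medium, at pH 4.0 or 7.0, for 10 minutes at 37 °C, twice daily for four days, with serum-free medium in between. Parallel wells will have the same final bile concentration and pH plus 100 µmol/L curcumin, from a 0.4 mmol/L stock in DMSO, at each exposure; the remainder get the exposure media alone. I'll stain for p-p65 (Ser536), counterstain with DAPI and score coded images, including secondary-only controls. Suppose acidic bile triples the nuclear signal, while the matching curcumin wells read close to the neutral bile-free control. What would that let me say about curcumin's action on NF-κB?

The first thing to check is how much DMSO comes with the curcumin. At around 0.1% it would hardly matter, but reaching 100 µmol/L from a 0.4 mmol/L stock is only a fourfold dilution. Your curcumin wells will contain 25% DMSO, roughly 3.5 mol/L, while the comparison wells contain none.

Ten minutes at that concentration and 37 °C is enough to cause severe osmotic stress and disturb membranes, and these primary cells would face it eight times, some alongside acid and bile. Expect substantial injury and detachment, with altered signalling in the survivors. Low nuclear p-p65 could then reflect solvent suppression of the pathway, leakage of protein or loss of the responsive cells. Coded scoring and secondary-only controls cannot separate any of these from an effect of curcumin. A matched 25% DMSO control would reveal the damage, but you would still be studying badly injured cells.

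Check whether the stock concentration is written correctly. If it is, prepare about 100 mmol/L and dilute it 1:1,000, with 0.1% DMSO in every comparison well. Measure viability and cell number alongside the staining, and include lower curcumin doses, since 100 µmol/L may itself be toxic.

As designed, the experiment would support acidic bile increasing nuclear p-p65, but it would not let you attribute the reduction to curcumin. That claim needs the repeat at low, matched DMSO.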